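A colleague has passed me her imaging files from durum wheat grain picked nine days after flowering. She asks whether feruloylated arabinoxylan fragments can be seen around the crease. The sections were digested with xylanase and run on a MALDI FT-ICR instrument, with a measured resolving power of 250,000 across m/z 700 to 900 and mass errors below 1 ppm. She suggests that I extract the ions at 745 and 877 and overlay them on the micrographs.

On an ordinary TOF, grain this young would need acetylxylan esterase, because the M+2 isotopes of abundant acetylated oligomers at 743 and 875 would merge with the ferulate peaks. That gap is about 0.01 Da and takes a resolving power near 70,000 to split. She has 250,000, so the peaks are already separate and her digest will do. I will extract 745.215 and 877.257 with windows of ±0.002 Da, overlay them as she suggests, and look at the crease.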